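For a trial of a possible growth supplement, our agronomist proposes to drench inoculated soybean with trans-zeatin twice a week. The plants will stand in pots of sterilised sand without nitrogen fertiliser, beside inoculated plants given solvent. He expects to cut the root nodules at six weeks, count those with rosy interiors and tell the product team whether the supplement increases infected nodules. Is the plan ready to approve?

The detail that stands out is that zeatin is a cytokinin. A synthetic one, benzylaminopurine, causes chickpea to make uninfected pseudonodules that become pink inside, as judged by eye alone. That may or may not carry over to soybean or a natural cytokinin, and with every pot inoculated he would have difficulty noticing.

The essential addition is an uninoculated group on the same zeatin schedule. He also needs uninoculated solvent pots beside his inoculated ones. He should record the colour of halved mature structures, mount a few in 3% agarose and treat 100 μm slices with 0.05% toluidine blue at pH 4.4. With his ordinary nodules as the standard, he should look for large, darkly stained cells. Smaller cells with clear interiors point to pseudonodules, although slight infection could escape this stain.

If uninoculated roots appear infected, he should see whether their isolates nodulate sterile-grown soybean, remove any contamination and rerun. Approve the plan with these controls, using sections if any pink structures lack infected cells and colour if none do.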